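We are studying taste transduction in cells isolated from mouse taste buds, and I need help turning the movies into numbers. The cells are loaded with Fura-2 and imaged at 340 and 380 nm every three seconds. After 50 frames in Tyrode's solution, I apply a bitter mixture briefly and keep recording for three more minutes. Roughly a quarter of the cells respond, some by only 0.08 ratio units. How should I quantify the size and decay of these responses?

Fura-2 fluorescence excited at 340 nm need not fade at the same rate as that excited at 380 nm, so a resting cell can have a steadily changing ratio. Small responses like yours are especially vulnerable. A slope of just 0.0004 units per second would add up to about 0.07 over three minutes, nearly the whole of a weak response. Subtracting one resting value leaves that slope inside your decay curve. You will have to measure its actual size and sign on your rig.

Begin by registering the images, removing background from both channels, and forming the ratios. Average across all the area occupied by cells to get one smooth trace per movie.

Next, fit D(t) = a·exp(−bt) to the first 50 frames of that trace, without restricting the sign of b. Make sure those frames contain no spontaneous transients, which would make the fit unreliable. Resist including the end of the movie, even though the tastant is gone by then. Calcium often stays high after washout, and fitting those frames would strip away some of the decay you want.

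Carry the curve forward to the last frame and multiply every cell's ratio by D(0)/D(t). Now take each cell's mean over its corrected first 50 frames, excluding points beyond two standard deviations, and subtract it.

The response size is the maximum, A, reached at time tp. Fit what follows with A·exp[−(t − tp)/τ]. Report τ as the decay time and, if useful, A/τ as the initial recovery rate. Look over the residuals, because a single exponential is only an approximation.

Your many nonresponding cells provide a good test, since their corrected traces should be horizontal from start to finish. Finally, rerun the analysis at the upper and lower confidence limits of b, and flag cells whose τ changes substantially. In the dimmest cells, an apparently slow decay may be mostly noise.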